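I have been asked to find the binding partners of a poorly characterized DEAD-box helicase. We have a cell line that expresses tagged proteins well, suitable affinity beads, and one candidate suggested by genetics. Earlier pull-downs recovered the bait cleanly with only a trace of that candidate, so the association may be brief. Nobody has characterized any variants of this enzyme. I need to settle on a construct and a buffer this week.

My main decision is the bait, and I will use full-length wild type. Copying Vasa's motif II E→Q trap would be a gamble, since that change can leave a helicase clamped on RNA yet worse at holding its protein partner.

I still need to limit release during ATP turnover. Removing magnesium blocks hydrolysis, so my starting buffer will contain 1 mM EDTA with no added magnesium or ATP. I will bind for an hour at 4°C and keep EDTA in all three washes.

I cannot assume this will work, because it has little testing behind it and would disrupt a metal-dependent complex. Nucleotide could also be essential for one partner and evict another. I will therefore run two more samples, one with 5 mM magnesium acetate replacing EDTA and one with magnesium plus AMP-PNP. My readout will be candidate signal divided by bait signal, checked against a negative control.

For proteomics, I will keep both nucleotide-free and nucleotide-containing conditions. A mutant earns a place only by outperforming wild type.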